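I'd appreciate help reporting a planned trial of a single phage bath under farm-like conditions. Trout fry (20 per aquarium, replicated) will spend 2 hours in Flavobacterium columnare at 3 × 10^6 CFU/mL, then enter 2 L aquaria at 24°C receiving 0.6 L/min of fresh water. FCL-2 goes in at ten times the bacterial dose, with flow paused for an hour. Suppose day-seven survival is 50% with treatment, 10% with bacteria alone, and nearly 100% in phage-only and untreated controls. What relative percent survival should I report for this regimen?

Let's put the washout rate beside the rate at which phage find bacteria, since the flow could remove the treatment before it acts. With 0.6 L/min passing through 2 L, we have a mean residence time of about 3.3 minutes. Reading the dose as 3 × 10^7 PFU/mL and assuming good mixing, free phage fall roughly ten-thousandfold within half an hour of flow resuming, and almost none of the original dose remains in the water after an hour.

Before that, though, we have a full hour of still water. With a rough adsorption constant of 10^-9 mL/min, an accessible bacterium picks up about 0.03 phage per minute, or around two over the bath. That would reach roughly 80 to 85% of accessible cells. The true constant could differ, but columnaris infection starts on the skin and gills, where a bath can reach it. Phage that have attached to bacteria or lodged in mucus do not wash out with the bulk water, and they can multiply locally. Longer contact might protect more fish, but brief exposure followed by washout is part of the single farm-like bath we want to evaluate, so it doesn't bias our estimate.

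We might also wonder whether pausing the flow at 24°C harms 20 fry in 2 L. The water holds roughly 16 mg of oxygen, and the margin depends on fish size. However, nearly complete survival in the phage-only group shows that the pause and the preparation cause little mortality on their own, so we need no background correction.

We therefore compare 50% mortality with treatment against 90% with bacteria alone: relative percent survival is (1 − 50/90) × 100, or about 44%. Report that as the day-seven value for a single one-hour FCL-2 bath given after challenge, at ten times the bacterial dose and followed by flow-through. Alongside it, give the raw survival figures and the absolute gain of 40 percentage points.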